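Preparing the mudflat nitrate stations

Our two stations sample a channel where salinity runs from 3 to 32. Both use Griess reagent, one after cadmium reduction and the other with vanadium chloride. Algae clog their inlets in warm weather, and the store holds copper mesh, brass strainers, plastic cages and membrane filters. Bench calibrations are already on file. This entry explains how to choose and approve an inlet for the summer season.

1. Assemble a 0.45 µm polyethersulfone filter, plastic holder and plastic cage, keeping copper, brass and copper paint away. Copper inlets can cause underestimates of 20–90%, probably because Cu(I) degrades the diazonium intermediate.
2. Apply this rule to both stations. Vanadium generates Cu(I) from Cu(II), while channel thiols and chloride apparently stabilise it ahead of the cadmium column. The column's own copper stays metallic and says nothing about upstream parts.
3. Manage algae by replacing filters, setting the interval on site. No safe distance is known for copper guards.
4. Test any proposed biocidal fitting against plastic in freshly collected low-, middle- and high-salinity channel water, using field standing times. Reject it if 100 × (fitting/plastic − 1) shows a percentage loss beyond replicate scatter. Clean standards and Cu(II) spikes can falsely pass a cadmium system.
5. For copper parts, repeat with nitrate in artificial seawater plus 8 mg/L glutathione, because this thiol can bring out the interference.
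6. Compare deployed readings with simultaneous bottles taken clear of the inlet, since onboard standards bypass it.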